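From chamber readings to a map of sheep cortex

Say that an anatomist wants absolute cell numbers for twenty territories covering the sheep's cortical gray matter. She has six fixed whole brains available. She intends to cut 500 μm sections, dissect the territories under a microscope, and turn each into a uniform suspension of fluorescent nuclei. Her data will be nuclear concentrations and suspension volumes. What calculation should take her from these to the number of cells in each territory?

Concentration times volume gives n(i), the number of nuclei in the suspension from territory i. Call the number originally in that territory N(i), and write n(i) = r(i) × N(i), where r(i) is recovery. Reporting n(i) directly sets recovery to one without measuring it. Sums from sectioned, microdissected cortex can fall below counts of cortex dissected whole. Whether that happens in sheep at this thickness is unknown, so she needs a reference.

She should leave one hemisphere of each brain unsectioned and count its cortex whole, obtaining W. Taking the hemispheres as symmetric, W estimates the cells within the same outline on the sectioned side.

Let G be the sum of the territory counts. The difference W − G is not yet a measure of loss, since anything included only in W also enlarges it. She must match outer boundaries and white matter treatment. In a few pairs, she should separately count the sectioned side's white matter and trimmings inside the intact outline, obtaining E. The comparable total is then S = G + E.

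There are three outcomes. If G already agrees with W, no correction is needed. If G falls short but S agrees, the leftovers account for the difference, and she should correct only for gray matter missed in dissection. Multiplying by W/G would assign other tissue's cells to her territories.

If S stays consistently below W, suppose that every territory and cell type shares one recovery, r. Summing over the matched tissue gives S = r × W, and therefore:

F = 1/r = W/S

Estimated N(i) = F × n(i)

Scaled totals equal W by construction, so their agreement cannot test that supposition. For a persistent gap, this formula is the first thing to try. She should obtain F from matching tissue in each sheep, apply it before averaging, and report the raw counts and factors with her map.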